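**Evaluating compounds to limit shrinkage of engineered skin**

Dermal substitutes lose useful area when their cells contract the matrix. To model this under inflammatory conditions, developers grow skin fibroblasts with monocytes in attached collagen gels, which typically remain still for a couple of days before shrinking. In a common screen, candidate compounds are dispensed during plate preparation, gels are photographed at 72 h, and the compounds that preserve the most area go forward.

This schedule can discard effective compounds. TGF-β receptor inhibitors may need to be present at the outset, whereas tofacitinib can fail then and work well a day later. Establish when untreated gels begin contracting, then start each compound at different points within that lag in separate wells. Always include wells left drug-free for the first day, because repeated dosing may not reproduce a delayed start. Retain the medium and compare final areas with matched vehicle. Timing evidence is sparse, so treat 0 h and 24 h as initial choices, and confirm target inhibition before rejecting a candidate.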